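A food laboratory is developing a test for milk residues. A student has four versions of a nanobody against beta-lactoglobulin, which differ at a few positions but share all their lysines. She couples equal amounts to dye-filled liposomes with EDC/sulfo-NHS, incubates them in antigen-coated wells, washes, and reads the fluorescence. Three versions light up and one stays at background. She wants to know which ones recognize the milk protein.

**1. The usual approach ranks the versions by brightness. What is its flaw?**

It assumes that they all attached alike. Even with unchanged lysines, substitutions can silence a functional protein's conjugate, probably by reducing coupling or turning its binding face toward the membrane. The evidence covers one protein family, so how often this happens is unknown.

**2. How should she compare them?**

She should give all four the same Avi-tag at the end away from the binding loops, biotinylate with BirA, remove free biotin, and confirm near-complete labeling by a neutravidin gel shift. Each then goes onto a portion of one streptavidin-liposome batch. She should titrate from about 1–4 nM protein at 1 µM lipid and compare at equal molar loading, no higher than the signal peak, with blocker-only wells for each version.

**3. What can she say about the dark version today?**

She can say only that its conjugate did not bind detectably. If it binds when held by the tag, or uncoupled in surface plasmon resonance, the blank came from the coupling.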